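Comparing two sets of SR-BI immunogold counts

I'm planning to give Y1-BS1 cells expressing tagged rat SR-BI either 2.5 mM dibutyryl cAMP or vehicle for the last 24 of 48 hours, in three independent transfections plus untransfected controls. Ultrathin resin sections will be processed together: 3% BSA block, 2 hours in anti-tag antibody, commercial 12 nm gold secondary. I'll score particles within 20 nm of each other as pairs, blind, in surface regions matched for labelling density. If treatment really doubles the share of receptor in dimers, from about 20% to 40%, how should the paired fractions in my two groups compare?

The cAMP group should show the higher paired fraction, approaching twice the vehicle value if background pairing is low. Expect both values to fall well below the true 20% and 40%.

A dimer scores as a pair only when both subunits are accessible, labelled and carrying gold within your cutoff, and labelling on resin sections is inefficient. As a rough illustration, if a labelled subunit's partner is detected one time in five, you would see 4% and 8% of particles paired. Adding two percentage points of chance pairing would give about 6% and 10%.

Gold conjugate that arrived already clumped would also look like dimers. However, commercial conjugates are mostly single particles, and both groups receive the same reagent in the same run. Any doublets would add a similar small background to each, trimming the ratio without creating or reversing the difference. Matching labelling density does the same job for chance neighbours.

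Compare the groups within each of the three transfections. A consistent increase with cAMP is the result that greater dimerisation predicts.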